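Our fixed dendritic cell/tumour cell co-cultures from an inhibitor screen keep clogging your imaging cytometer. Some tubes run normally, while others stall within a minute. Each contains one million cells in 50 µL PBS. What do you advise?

My best bet is cell aggregates, since dendritic cells stick to tumour cells and fixation locks them together. Your concentration is normal for imaging cytometry, but leaves little margin for sticky samples. Dilute to 100 µL in PBS with 2 mM EDTA and 1% BSA, then pass through a 70 µm mesh just before loading.

If the stalls track particular inhibitors, suspect DNA from dying cells. Next time, treat before fixation with DNase I (100 µg/mL, 15 minutes, with magnesium and calcium but no EDTA), and resuspend thoroughly before adding fixative.

Compare a good and a bad tube under the microscope: compact clumps suggest adhesion or fixation, while stringy material suggests DNA. If filtered samples still stall, clean the fluidics and test beads alone. Filter every tube identically, because straining can alter conjugate counts.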